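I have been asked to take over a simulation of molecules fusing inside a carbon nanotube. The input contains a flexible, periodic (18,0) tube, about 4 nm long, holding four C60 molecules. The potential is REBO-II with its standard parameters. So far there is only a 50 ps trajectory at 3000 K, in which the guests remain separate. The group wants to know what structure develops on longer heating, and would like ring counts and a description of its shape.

My first question is whether the potential needs changing before I spend computer time on it. It does when cyclic hydrocarbons are meant to fuse into a ribbon within a nanosecond. Their hydrogen stays attached and blocks new carbon bonds, so one raises the attractive C–H exponent from 1.4344 to about 1.54 Å⁻¹, freeing some hydrogen while leaving enough to cap the edges.

These guests are C60, and the wall is also pure carbon. With no hydrogen in the cell, the C–H parameters never contribute to a force. I will keep the standard potential and run an ordinary anneal.

1. I will check the starting coordinates for overlaps, including across the periodic boundary, and minimize the energy.

2. I will confirm that wall and guest carbons interact through a Lennard-Jones term with ε = 0.00284 eV and σ = 3.4 Å, since REBO-II lacks dispersion.

3. I will use NVT dynamics with a 0.1 fs step and 0.01 ps damping, heating at 100 K/ps to 3000 K. Going hotter would put the tube at risk.

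4. I will hold for 1 ns, saving frames throughout. Fullerenes are stable, so seeing no reaction in 50 ps tells me little. If they are still separate or rearranging at the end, I will extend the run.

5. I will minimize the product, check the wall, and count connected clusters, bonds between cages, pentagons, hexagons and heptagons. Guest distances from the tube axis will show whether any necks between cages have widened.

6. I will repeat with several starting orientations and velocity seeds to see which features recur.

Linked cages or a short inner tube would be reasonable products for this filling, so curvature will give me no reason to retune anything. I will report the structures as outcomes of this model at 3000 K, without inferring experimental rates.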